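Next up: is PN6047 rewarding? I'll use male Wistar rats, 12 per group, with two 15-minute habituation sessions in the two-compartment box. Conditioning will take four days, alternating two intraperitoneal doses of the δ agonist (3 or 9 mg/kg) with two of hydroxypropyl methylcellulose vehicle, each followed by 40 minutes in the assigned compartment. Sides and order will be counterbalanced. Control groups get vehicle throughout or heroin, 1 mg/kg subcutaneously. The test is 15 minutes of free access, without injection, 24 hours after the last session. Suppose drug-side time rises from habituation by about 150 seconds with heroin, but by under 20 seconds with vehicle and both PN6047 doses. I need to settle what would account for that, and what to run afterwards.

Let's start with what the controls tell us. Heroin shifts preference by 150 seconds and vehicle barely moves it, so these rats can learn the association in this box with two pairings.

Could altered activity hide a preference? We test without drug, at least 24 hours after dosing, so a motor effect would have to persist and be strong enough to restrict choice between compartments. That is unlikely, and test-day crossings will let us check.

Sensitivity matters more. Two pairings can reveal a strong reward like heroin while missing a weak one. We also need PN6047 to reach the brain during the 40-minute confinement. Intraperitoneal dosing usually suits that window, but heroin cannot confirm exposure to a different compound.

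Our likeliest explanation is that PN6047 has little or no rewarding effect at 3 or 9 mg/kg. That fits δ agonists generally being much less reinforcing than μ agonists such as heroin. We should report no detectable place preference under these conditions, which falls short of showing no abuse liability. Next, we confirm brain exposure or a central δ-mediated effect at these doses and times, then run intravenous self-administration, including substitution in heroin-trained rats, to test reinforcement directly.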